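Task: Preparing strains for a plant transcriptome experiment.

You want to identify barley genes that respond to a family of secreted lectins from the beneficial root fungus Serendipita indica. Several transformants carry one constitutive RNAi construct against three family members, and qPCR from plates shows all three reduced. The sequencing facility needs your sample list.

Finalize the list after measuring knockdown in colonized barley. Targets silenced on plates may rebound in roots, even beyond wild type, so you could attribute plant responses to a loss that never occurred. Evidence in mutualists is lacking, so check directly. Grow candidates, wild type and empty vector on barley in triplicate, harvesting at the stages intended for sequencing. Assay each target with primers outside the construct, normalize to stable fungus-specific references, and divide by the matching wild-type root value. Sequence independent lines with every target reduced. Otherwise, redesign or limit your interpretation to the silenced genes.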